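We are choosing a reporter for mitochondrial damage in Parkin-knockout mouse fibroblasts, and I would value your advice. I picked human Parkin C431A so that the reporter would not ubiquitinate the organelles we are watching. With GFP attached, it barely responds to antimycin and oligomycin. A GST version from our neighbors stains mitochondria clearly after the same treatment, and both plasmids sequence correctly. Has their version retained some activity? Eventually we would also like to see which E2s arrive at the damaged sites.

You do not need residual activity to explain this. GST forms dimers, and self-association lets dead Parkin accumulate on the little phospho-ubiquitin that PINK1 makes unaided. Each docked molecule probably carries a partner and may gain avidity. GFP-Parkin depends on depositing more ubiquitin to multiply its docking sites, which C431A cannot do.

That makes a self-associating fusion a reasonable reporter candidate. Support comes from overexpression in a single cell line, however, so validate it in your fibroblasts.

1. Express wild type and C431A with monomeric GFP or HA, and with GST or oligomeric Ash. Only the mutant comparison reveals the tag's contribution.
2. Include a self-associating C431A/A320R double mutant. It should stay cytosolic because it binds phospho-ubiquitin poorly.
3. Give depolarizing drugs or vehicle for three hours, and score more than 100 cells per condition in three separate experiments. A Phos-tag gel can verify phosphorylation of the Ash fusion.

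Do not read this reporter as a measure of mitophagy or of native recruitment speed.

The same property will help you catch E2s, whose visits may be too short to see with GFP.

4. Pair Ash-Parkin C431A with E2s carrying tetrameric Azami-Green. Multiple simultaneous contacts retain them as foci while ubiquitin transfer is blocked.
5. Leave the E2 active-site cysteine intact so that ubiquitin loading can strengthen binding, and trim off membrane anchors to avoid deforming organelles.
6. Calculate mitochondrial green intensity divided by whole-cell green intensity before and after treatment. The baseline exposes fusions that are already punctate or nuclear.
7. Require a response above both unfused Azami-Green and UBE2L3 F63R.
8. Check ubiquitin loading of the hits, then assay them with active Parkin on isolated damaged mitochondria over tenfold enzyme dilutions, because arrival does not guarantee useful activity.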